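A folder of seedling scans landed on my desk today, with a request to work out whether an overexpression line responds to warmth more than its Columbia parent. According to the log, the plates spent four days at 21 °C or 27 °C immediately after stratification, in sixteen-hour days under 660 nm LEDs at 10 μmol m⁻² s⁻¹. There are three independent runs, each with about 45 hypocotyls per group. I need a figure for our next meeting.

I will calculate each genotype's percent increase per run, using 100 × (warm mean − cool mean)/cool mean, and divide the overexpressor's value by Columbia's. Long days with warming from germination would worry me under bright white lamps, where CRY1 hides much of the parental response. These plates received only dim red light, which does not activate cryptochromes, and Columbia should a little more than double. I can therefore use the scans as they are. My figure will show absolute lengths beside the relative responses, with the lighting stated in the legend.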